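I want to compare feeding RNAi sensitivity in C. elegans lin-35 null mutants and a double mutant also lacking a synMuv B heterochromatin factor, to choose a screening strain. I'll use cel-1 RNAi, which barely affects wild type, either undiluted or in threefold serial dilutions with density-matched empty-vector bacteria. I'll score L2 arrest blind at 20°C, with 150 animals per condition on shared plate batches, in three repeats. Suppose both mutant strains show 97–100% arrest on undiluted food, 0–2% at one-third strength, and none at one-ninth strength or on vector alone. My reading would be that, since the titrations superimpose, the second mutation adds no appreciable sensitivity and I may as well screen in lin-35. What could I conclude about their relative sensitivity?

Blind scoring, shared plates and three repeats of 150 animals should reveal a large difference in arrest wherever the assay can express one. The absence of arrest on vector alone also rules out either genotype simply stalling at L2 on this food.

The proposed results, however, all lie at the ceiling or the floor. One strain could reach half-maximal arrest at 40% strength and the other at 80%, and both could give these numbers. That would require steep curves, but steepness is plausible when a single dilution takes arrest from nearly complete to nearly absent. Both midpoints lie somewhere within that step, and no animal was tested inside it.

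What matters for the choice is whether a gap small enough to fit there could affect a screen. In the example just given, food at 60% strength would arrest most animals of one strain and few of the other. A library clone of similar potency would be a hit in the first and a miss in the second, and recovering such marginal clones is the purpose of a sensitized background. Further repeats at the original doses, or greater dilutions, would leave this unresolved.

The results would thus place the strains within about threefold of each other in the proportion of cel-1 culture they need, while leaving both equality and a useful enhancement open. I would run them side by side on one plate batch at 100%, 85%, 75%, 67%, 50% and 33% cel-1 culture, using the same empty-vector diluent. The double mutant is the better screening strain if it reproducibly arrests more at the intermediate mixtures, and lin-35 will do if the two still agree where arrest is partial.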